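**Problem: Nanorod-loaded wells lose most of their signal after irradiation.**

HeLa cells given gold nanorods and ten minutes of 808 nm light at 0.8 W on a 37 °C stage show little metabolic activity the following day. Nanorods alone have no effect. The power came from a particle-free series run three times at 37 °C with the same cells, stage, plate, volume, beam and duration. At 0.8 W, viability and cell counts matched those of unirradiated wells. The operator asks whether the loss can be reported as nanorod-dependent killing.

**Assessment:** Yes, it can. Light alone becomes a suspect when a power chosen at room temperature is carried over to 37 °C, where cells may tolerate severalfold less despite slight warming of the medium. Here, however, the power was selected at 37 °C under the final assay conditions, and survival was measured directly.

**Action:** Keep 0.8 W, with no further titration. Divide each group's blank-corrected signal by that of untreated wells, present the laser-only and nanorod-only controls alongside, and attribute the loss to the combined treatment.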